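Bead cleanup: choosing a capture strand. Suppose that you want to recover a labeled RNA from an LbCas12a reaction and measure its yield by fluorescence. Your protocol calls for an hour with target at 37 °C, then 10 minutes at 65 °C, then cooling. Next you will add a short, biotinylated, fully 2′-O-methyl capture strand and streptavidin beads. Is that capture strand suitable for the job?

When chemistry matters. A short strand is at risk while it shares a tube with active, target-bound LbCas12a. Under those conditions, full 2′-O-methyl or phosphorothioate substitution still permits cutting. Locked nucleic acid (LNA) at some positions slows or guides the cut, and LNA at all positions prevents it. A strand that must withstand such exposure should be full LNA. As labs report differing outcomes, it should also be checked against plain DNA, with and without target, for longer than the exposure.

What applies here. The capture strand goes in after 10 minutes at 65 °C, which inactivates LbCas12a. It never encounters working enzyme, so its resistance to trans-cleavage has no bearing on recovery. An LNA version would add expense and change the binding properties without providing any protection that you need.

Action. Keep the 2′-O-methyl capture strand. Finish the heating step, cool the reaction, add the strand and beads, and measure the recovered RNA according to your usual protocol.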